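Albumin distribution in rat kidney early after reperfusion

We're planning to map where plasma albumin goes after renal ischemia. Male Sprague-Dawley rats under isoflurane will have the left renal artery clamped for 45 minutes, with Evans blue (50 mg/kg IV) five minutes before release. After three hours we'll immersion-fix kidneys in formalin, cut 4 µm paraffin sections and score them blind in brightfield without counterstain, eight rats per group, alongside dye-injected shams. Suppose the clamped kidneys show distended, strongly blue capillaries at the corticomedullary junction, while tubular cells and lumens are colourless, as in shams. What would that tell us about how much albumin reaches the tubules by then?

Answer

That depends on whether albumin inside a tubule would be as visible as albumin inside a congested capillary. Delivery seems fine: the dye circulates before the clamp comes off, and blue vessels show that it entered the kidney. Unbound dye is possible at this generous dose, but that would chiefly complicate a positive tubular signal. Reduced filtration after 45 minutes of ischemia could really limit entry, although it wouldn't exclude early filtration or leakage across damaged capillary and tubular walls.

The concern that survives is detection. Spread 50 mg/kg through roughly 40 mL/kg of plasma and you start near 1.3 mM dye. With an extinction coefficient around 80,000 per molar per centimetre, a 4 µm layer absorbs only about a tenth of the light at its peak wavelength. Even undiluted plasma would look pale, so strongly blue capillaries suggest material concentrated by stasis. Tubules holding a tenth of the plasma concentration, which is a great deal of albumin, would absorb about 1% and look colourless.

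Processing can widen that gap. Dense protein trapped in vessels fixes in place, whereas dilute luminal protein and its noncovalently bound dye can escape during slow immersion fixation and the solvent steps. Your shams illustrate the limitation, because healthy proximal tubules continually take up some filtered albumin, yet they too are blank. Injured tubules could contain many times the normal amount and receive the same score, however carefully you blind eight rats per group.

I would read your result as dye-labelled plasma retained in congested junctional capillaries, with the amount of albumin reaching the tubules left undetermined. I'm quite sure of that limit, while substantial hidden uptake remains only a possibility. To map the tubular side, snap-freeze part of each kidney and image Evans blue by its far-red fluorescence in unwashed cryosections, then confirm with albumin immunostaining on adjacent sections that the signal follows the protein.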